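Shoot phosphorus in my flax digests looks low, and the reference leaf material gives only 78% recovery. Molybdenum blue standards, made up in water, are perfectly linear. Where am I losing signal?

My best bet is the mismatch between acidic digests and standards made in water. Extra acid slows and suppresses molybdenum blue development, and a linear curve in water won't reveal that.

To check, spike a finished reference digest with a known amount of phosphate, and also run it at two- and fivefold further dilution.

- If spike recovery is low and the calculated concentration rises with dilution, the colour reaction is being suppressed. Make standards in digested blank at the same dilution as the samples, and dilute or neutralise the digests, using p-nitrophenol as the indicator. Leftover peroxide also interferes, so heat it off if you use it. Use fresh ascorbic acid and read everything after the same interval, about 20 to 30 minutes.
- If the spike recovers fully, suspect incomplete digestion, since the assay measures orthophosphate. Digest longer or use less material, and check for spitting and transfer losses.
- If digestion looks sound, check the dilution factors, the reference's moisture correction and whether your stock is expressed as phosphorus or phosphate. Moisture alone usually explains only about 5 to 10%.

If it's still unclear, send a few digests for ICP-OES, which measures total phosphorus in solution. Aim for 90 to 110% recovery, then rerun the flax rather than scaling up the old values, as suppression can vary between tubes.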